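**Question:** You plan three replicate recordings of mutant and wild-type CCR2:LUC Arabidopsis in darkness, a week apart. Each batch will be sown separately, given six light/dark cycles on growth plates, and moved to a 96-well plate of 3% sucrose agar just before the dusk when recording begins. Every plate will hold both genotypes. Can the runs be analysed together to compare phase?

**Model answer:** Week-to-week instrument drift is the obvious concern, but both genotypes share every plate and will experience it equally.

Batches taking turns on an instrument can also wait for unequal periods, and living samples retain the effects of waiting. In this assay, each light/dark cycle spent in the wells delays phase by about an hour and weakens the subsequent rhythm. That requires a loaded plate to wait, however. Here, entrainment finishes on the growth plates, and every batch is recorded at the same age on the day of transfer.

The runs are therefore valid replicates. Keep the schedule, fit the same window in each, and compare the genotypes with run as a blocking factor.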